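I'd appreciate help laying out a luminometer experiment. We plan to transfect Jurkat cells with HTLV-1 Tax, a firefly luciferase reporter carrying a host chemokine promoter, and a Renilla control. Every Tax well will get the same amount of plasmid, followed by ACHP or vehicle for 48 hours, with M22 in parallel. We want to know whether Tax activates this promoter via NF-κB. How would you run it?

What catches my eye is the fixed plasmid dose combined with two days of ACHP. Equal DNA doesn't ensure equal Tax. Active NF-κB stabilizes the protein, and in Jurkat cells both ACHP and M22 leave less of it, even when its mRNA is close to normal. Both could dim your reporter by supplying less activator, which Renilla cannot correct. Other groups' findings are mixed, so begin by seeing what happens in your hands.

1. Grow enough cells to take luciferase readings and protein samples from the same harvest. Include controls without Tax, with and without drug.

2. Confirm viability, and verify blockade with a known NF-κB reporter in parallel wells.

3. Blot Tax with a loading control, within the linear range, in three independent experiments. Compare ACHP with vehicle and M22 with wild type. If Tax is easy to detect and holds steady, analyze luciferase as you intended. A reproducible decrease needs controlling for, although it doesn't tell you why Tax fell or whether the reporter was affected.

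4. If it decreases, the remedy I would try first is a calibration curve. Transfect uninhibited cells with progressively less wild-type plasmid, keeping the reporters fixed and making up total DNA with empty vector. Cover the Tax levels found in your ACHP and M22 samples.

5. Stain for Tax to check that similar shares of cells express it. A blot averages a few bright cells and many dim ones alike.

6. Plot fold activation against measured Tax, and overlay the test samples. If the matching amount of wild-type Tax barely activates the promoter, the comparison is uninformative.

7. Read each sample's position. One lying on the curve could be explained by Tax loss. One far below supports an additional role for NF-κB, though stress, other drug targets or other M22 defects could contribute.

Report that support if you obtain it. Otherwise, write that the lost activation may reflect weaker NF-κB signaling, less Tax or both.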